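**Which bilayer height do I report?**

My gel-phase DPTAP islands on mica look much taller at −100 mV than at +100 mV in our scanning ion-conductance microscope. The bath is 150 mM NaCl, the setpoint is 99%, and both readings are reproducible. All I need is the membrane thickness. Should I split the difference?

**Best answer**

No, the midpoint can still be nanometres off. The tip's clearance peaks over uncharged surfaces and drops over both positive and negative ones. Switching polarity roughly mirrors that response, leaving highly charged mica too low on average.

Your gap is useful for something else: multiplying h(−100) − h(+100) in nm by 5.8 estimates the lipid's charge density relative to mica in mC/m².

For thickness, find a bilayer stacked on another and measure that step, where clearances match. Otherwise, use atomic force microscopy at about 100 pN, or subtract a simulated lipid-minus-mica clearance and label the result an estimate.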